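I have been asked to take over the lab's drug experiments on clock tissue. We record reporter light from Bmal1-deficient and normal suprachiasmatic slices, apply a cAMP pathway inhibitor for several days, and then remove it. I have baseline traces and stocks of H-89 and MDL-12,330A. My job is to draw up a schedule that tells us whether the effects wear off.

My first instinct is to replace the medium once and let the normal slices tell me when the drug has gone. That would mislead me. With these two compounds, normal tissue bounces back straight away, while deficient tissue generally needs its medium replaced a second time. Even a reversible inhibitor can leave that network quiet.

So the calendar needs two transfers into drug-free medium. I will leave three to seven days between them and keep recording for a week or more afterward. Extra rinses on the first day are an untested substitute, so I will not rely on them.

Normal and vehicle-treated slices will follow the same schedule. Another deficient group will go into fresh inhibitor both times, to show whether handling alone restarts cycling.

After removing drift, I will look for recurring peaks and compare their spacing with each slice's own baseline, since these mutants never kept a steady 24 hours. This approach rests on little evidence, so I will tally recovery after each transfer. Any verdict of lasting suppression waits until the end.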